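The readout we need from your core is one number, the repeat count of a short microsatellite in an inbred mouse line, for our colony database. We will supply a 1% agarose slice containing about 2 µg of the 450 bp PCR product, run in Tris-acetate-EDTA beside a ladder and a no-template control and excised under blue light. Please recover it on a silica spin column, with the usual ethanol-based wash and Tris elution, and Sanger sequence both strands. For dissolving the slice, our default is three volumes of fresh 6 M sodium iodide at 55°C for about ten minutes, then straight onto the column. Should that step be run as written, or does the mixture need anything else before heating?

The repeat count has to survive dissolution, binding, washing, elution and sequencing, so the product can be followed through each.

Three volumes of 6 M sodium iodide give about 4.5 M in the mixture, enough to dissolve 1% agarose at 55°C and drive DNA onto silica. The gel contains no borate to hinder dissolution, and fresh iodide should have undergone little oxidation. Ten minutes at this temperature, without acid, will cause negligible depurination, while blue light avoids ultraviolet damage.

Warm, concentrated iodide could, however, partly melt the duplex, especially if it is AT-rich. The strands might then stay separate or reanneal out of register, looping out repeat units. That would matter if the product were sized on a native gel or cloned, but neither event adds or removes a nucleotide. Cycle sequencing denatures the template anyway and reads each strand at its original length, so a duplex stabiliser would protect nothing that is being measured.

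At the column, DNA could escape in the flow-through, since the gel buffer is mildly alkaline and silica binds best at lower pH. However, that buffer is weak and diluted fourfold, and a 450 bp fragment is large enough to bind without isopropanol. Each sequencing reaction needs roughly 10 to 20 ng, so even 10% recovery of 2 µg would supply both several times over. Such losses would not meaningfully favour one repeat length. The ethanol wash then removes the iodide, and Tris elution is compatible with sequencing.

Finally, polymerase slippage could produce stutter, but this arises during copying and no additive at the dissolving step would change it. A short repeat from an inbred line should give one dominant length, checked by the opposite strand.

The step should therefore be run as written, with nothing added before heating.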